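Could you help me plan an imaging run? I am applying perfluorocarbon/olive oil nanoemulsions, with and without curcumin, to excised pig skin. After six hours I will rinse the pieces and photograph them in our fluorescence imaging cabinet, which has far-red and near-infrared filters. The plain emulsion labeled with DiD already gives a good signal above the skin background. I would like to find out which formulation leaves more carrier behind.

Settle the label before using more skin. Sharing droplets with curcumin lowers DiD's output even though their spectra lie far apart, and your images could suggest poor retention. DiR appears to escape this, although the supporting evidence is slim.

Make a curcumin and a plain emulsion with each dye, keeping oil, cosolvent and processing constant. Image resuspended, equally diluted aliquots at one exposure per dye. Subtract the blank, then divide the curcumin signal by the plain signal. Proceed with the dye whose ratio is 1 within batch variation, probably DiR. Failing that, give each formulation its own standards.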